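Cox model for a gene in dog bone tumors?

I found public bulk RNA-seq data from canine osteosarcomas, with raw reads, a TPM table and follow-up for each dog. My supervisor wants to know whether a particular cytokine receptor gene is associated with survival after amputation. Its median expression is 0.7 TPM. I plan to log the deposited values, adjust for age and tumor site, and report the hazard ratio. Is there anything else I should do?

Best answer: Yes, get a second quantification and fit your model twice. At 0.7 TPM the gene probably has few reads, so choices about annotation and read assignment may rival the real differences between dogs. Two standard quantifications of such a gene can correlate at only about 0.4 and support different survival conclusions. A single table hides this, and trying another logarithm or pseudocount leaves the dogs in the same order.

1. Find out how the table was made, then obtain separately processed values or run the reads through a different pipeline. A download from another portal may just be a copy.
2. Write down which source is primary before you look at survival.
3. Keep only dogs present in both, matching primary tumors by animal and, if possible, by library. Log each source only if it is not already logged.
4. Calculate Spearman and Pearson correlations and the fraction of dogs on the same side of the median in both. Chance gives about half. Poor agreement means that one source cannot stand in for the other.
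5. Within those dogs, convert each source to z = (x − mean)/SD, because a log unit means different things on different scales.
6. Fit the same Cox model to each, using continuous z, age and tumor site. If a covariate violates proportional hazards, stratify both models alike.
7. Report both hazard ratios per SD, their intervals, the agreement statistics, and the pipelines and releases.

If direction and size are similar, call the association robust to the processing tested. If conclusions differ, keep the primary estimate and call it processing-sensitive. Don't pick the significant one, and don't assume that significance in only one proves the estimates differ.

Evidence for this problem is narrow and comes from human tumors, so step 4 is how you learn whether your gene is affected. It won't tell you which pipeline is right, and replication still takes different dogs.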